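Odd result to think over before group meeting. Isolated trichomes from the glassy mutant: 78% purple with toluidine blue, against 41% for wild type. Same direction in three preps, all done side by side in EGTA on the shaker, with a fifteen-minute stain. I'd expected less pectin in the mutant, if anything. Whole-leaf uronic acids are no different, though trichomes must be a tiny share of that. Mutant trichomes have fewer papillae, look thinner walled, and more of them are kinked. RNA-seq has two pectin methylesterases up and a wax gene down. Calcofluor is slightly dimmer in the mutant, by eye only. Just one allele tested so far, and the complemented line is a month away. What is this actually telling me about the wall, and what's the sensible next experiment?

My best bet is that the mutant wall lets dye in more easily. Gently isolated Arabidopsis trichomes should get about an hour in toluidine blue, probably because undamaged walls admit it slowly, so fifteen minutes likely undercounts wild type. Fewer papillae, kinking and reduced wax gene expression fit a leaky or fragile surface. Less methylesterified pectin comes second, since it binds more dye without any extra pectin. The uronic acids and Calcofluor settle neither.

Next, stain isolated cells for 2, 15, 60 and 120 minutes, scoring kinked ones separately. If wild type catches up, access explains it. Alongside, put intact leaves of both genotypes in 0.05% toluidine blue for two to five minutes. Preferential staining of mutant trichomes would show a barrier defect that predates isolation. If the gap persists after long staining, even at cut ends, compare LM19 and LM20 labelling on sections.

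Wait for the complemented line before attributing this to the gene.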